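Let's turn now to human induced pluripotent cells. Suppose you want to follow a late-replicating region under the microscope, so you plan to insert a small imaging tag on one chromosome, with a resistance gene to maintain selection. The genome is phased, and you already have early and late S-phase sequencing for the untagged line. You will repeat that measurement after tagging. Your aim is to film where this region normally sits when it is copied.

Which promoter would you put on the resistance gene? Many people pick CAG for reliability, or mouse PGK because it sounds mild. Yet in mouse embryonic stem cells, either can make a late region replicate sooner. You could end up filming a schedule that you created.

Start with human PGK, and read the sequence to be sure you have it. The reason has nothing to do with matching the host species. It is the better default in mouse cells too, where it rarely disturbs timing. Give it a short transcript with a terminator, and do not let it fire into a long gene, because then it too can advance replication.

Does this carry over to human cells? That is uncertain, so test it. Make a marker-only line alongside the tagged one. With replicates, calculate log2(early/late) in 50-kb bins, subtract the untouched chromosome from the modified one, and take away their original difference. You want zero within replicate noise, confirmed with multiple S-phase fractions. If the marker moves the region, cut it out before filming.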